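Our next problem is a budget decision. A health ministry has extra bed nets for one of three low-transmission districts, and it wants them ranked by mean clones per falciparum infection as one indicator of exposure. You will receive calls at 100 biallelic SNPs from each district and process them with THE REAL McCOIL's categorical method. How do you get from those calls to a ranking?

Before ranking anything, set maxCOI to a value realistic for the region, start within it, and report both. In low-transmission falciparum simulations, a cap of 20 with the default start of 15 gives some single-clone samples estimates in the teens without any heterozygous calls, inflating the mean. Capping at the true maximum improves accuracy. Use one cap throughout, since different caps could manufacture district differences. Next, compare each estimate with its heterozygous count. High estimates where that count is zero are likely artifacts, so don't let them decide who gets the nets.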